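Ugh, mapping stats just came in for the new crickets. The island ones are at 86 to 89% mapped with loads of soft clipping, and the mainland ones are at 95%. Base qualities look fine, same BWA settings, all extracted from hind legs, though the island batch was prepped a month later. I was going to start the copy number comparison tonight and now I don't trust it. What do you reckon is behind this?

My bet is adapter read-through from shorter inserts in the later prep. Next would be real divergence from a mainland reference, then microbial contamination.

You can check tonight by running fastp and samtools stats on two crickets per group. Short inserts and adapter in the clipped 3' ends mean you should trim both batches identically and remap. If inserts match but island reads have more mismatches, with clips at shared positions, suspect divergence and restrict the comparison to regions that map well in both. If neither fits, BLAST a few hundred unmapped reads and filter out any contaminant.

Then go ahead, correcting GC bias per sample and normalising to single-copy autosomal regions. Since batch and population coincide, confirm your best hits by qPCR, or re-prep a few from each together.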